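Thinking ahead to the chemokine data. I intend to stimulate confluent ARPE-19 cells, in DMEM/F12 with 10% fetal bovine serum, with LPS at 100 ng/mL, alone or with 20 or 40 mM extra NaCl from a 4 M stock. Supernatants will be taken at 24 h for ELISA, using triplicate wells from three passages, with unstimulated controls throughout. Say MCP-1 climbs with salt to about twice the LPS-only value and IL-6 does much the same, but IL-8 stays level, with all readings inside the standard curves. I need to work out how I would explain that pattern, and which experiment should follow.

Let's draw three lines against salt dose, with MCP-1 and IL-6 rising and IL-8 flat. All are within their standard curves, so assay saturation doesn't explain the flat one, and the stock adds at most 1% to the volume.

Could we be seeing toxicity or a change in cell number? These monolayers are confluent, so growth matters little over 24 hours. Losing cells should lower all three cytokines, while a doubling through cell number would need twice as many cells and should raise IL-8 too. Leakage is also a poor explanation, because these proteins are mostly made and exported on demand, with little stored. Sublethal stress may contribute to signalling, but substantial killing at 40 mM extra NaCl is unlikely and fits this pattern badly.

We should take osmolality more seriously. The top dose adds roughly 75 mOsm/kg, about a quarter above normal, which is enough to engage tonicity signalling. That wouldn't undo the result, but we can't yet attribute it specifically to sodium or chloride.

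So we'd explain the pattern as a selective, regulated increase in MCP-1 and IL-6 secretion during LPS stimulation. The three genes share NF-κB input but differ in their other transcriptional and mRNA controls, so they needn't move together. NFAT5 and p38 are reasonable candidates for the extra input.

Next, we'd compare 20 and 40 mM NaCl with osmolality-matched mannitol, roughly 40 and 80 mM, each with and without LPS. We'd measure the three proteins at 24 hours and their mRNAs at around 4 to 6 hours, with cell counts and LDH alongside. If mannitol reproduces the pattern, we have a tonicity response; if it doesn't, we have evidence for an ionic effect. The wells without LPS separate amplification from independent induction. We can then test the pathway with NFAT5 knockdown and p38 inhibition.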